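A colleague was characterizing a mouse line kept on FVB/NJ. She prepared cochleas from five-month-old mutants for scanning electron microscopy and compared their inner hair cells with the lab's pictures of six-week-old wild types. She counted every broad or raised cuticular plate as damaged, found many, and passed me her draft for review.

The count cannot yet be attributed to the mutation. Wild-type FVB/NJ inner hair cell plates can enlarge and grow a small knob by about four months, while hearing remains good. From above, this can resemble pathological swelling, so her young reference may turn ordinary aging into damage.

The most important repair is to image five-month-old wild-type littermates at the same cochlear position and viewing angle. She should record apical area and knob presence separately, set her criteria from those controls, and recount. A rule that flags many controls is probably measuring age.

For doubtful bulges, she needs to see inside the plate by transmission electron microscopy of radial sections. A normal older plate remains dense and homogeneous, even where it overhangs a neighbor. A broken plate, or one pushed to the cell border beside a protruding apex, indicates pathology.

The age change is known from only one colony, so she should confirm it in her littermates before describing it as normal for her line.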